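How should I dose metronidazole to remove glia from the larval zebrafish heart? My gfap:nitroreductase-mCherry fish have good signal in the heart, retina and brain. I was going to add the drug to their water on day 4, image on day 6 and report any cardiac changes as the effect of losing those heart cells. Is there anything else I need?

You could end up blaming heart glia for the effects of brain damage, since a bath exposes both. Inject the drug into the caudal vein instead, with vehicle-injected controls. The heart receives it before it disperses, so whole-body dilution can mislead, and nervous tissue may get too little for ablation even though the drug can enter. On day 6, compare background-subtracted mCherry with controls in heart and retina, and keep the lowest dose that depletes the heart. Expect little retinal change, but evidence for sparing is slim, so inspect the brain too.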